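A hasty reader might decide that anti-androgens stimulate hormone-deprived prostate cancer cells, because fluorescence from the viability dye resazurin rises. Cell number, however, stays flat or falls. Each cell apparently converts more dye into its fluorescent form.

Similarly, bright calcein staining suggests weak dye export in gut organoids from microbially colonized animals, although the tissue expresses more export pump. Colonization possibly induces the enzymes that activate the dye. In both cases, the condition under study seems to alter signal production itself.

Consider a worked case.

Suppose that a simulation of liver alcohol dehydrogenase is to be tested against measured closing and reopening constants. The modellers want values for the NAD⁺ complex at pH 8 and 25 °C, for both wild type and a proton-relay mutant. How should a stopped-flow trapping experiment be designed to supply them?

Like the dyes, a trap may need processing by the system being tested. Bound pyrazole must deprotonate, and a relay mutation can make this first-order step rate-limiting even at saturation. Whereas the dyes read high, closure would read slow, and a sound simulation might be discarded.

Follow protein fluorescence at 320–340 nm, with excitation at 295 nm. Mix about 2 µM sites with 0.05–1 mM NAD⁺ plus 4–30 mM trifluoroethanol, then repeat with caprate and pyrazole. Their chemistries differ, but any step preceding their binding must keep the same constants. Fit the fastest trap's curves globally by numerical integration, and supply the constants as model-dependent estimates, since even that trap may partly limit the rate.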